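When does "nothing passed" mean "nothing is there"?

In prime editing, guides that nick DNA only after it is edited reduce unwanted mutations. Searching beside Cas9's favourite motif, NGG, often finds none. Yet Cas9 also recognises NAG weakly, so a usable guide may go unconsidered.

In water testing, Legionella pneumophila is confirmed by its need for cysteine and its reaction with antibody-coated beads. Some isolates fail both tests, for unknown reasons, and go uncounted. Both procedures mistake a common property for a universal one.

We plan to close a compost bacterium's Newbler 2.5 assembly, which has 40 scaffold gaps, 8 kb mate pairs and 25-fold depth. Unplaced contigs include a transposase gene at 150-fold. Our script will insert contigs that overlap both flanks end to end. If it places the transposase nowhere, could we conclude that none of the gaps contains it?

| Search | Requirement | Real case lost |
|---|---|---|
| Guides | NGG | Working NAG guide |
| Legionella | Typical reactions | Atypical isolate |
| Bridges | End-to-end overlap | Repeat with a mismatching tip |

We could not. The depth suggests six copies collapsed together, and each tip of such a contig often belongs to only one locus. At the others, a true alignment stops early, so fillable gaps stay open.

Unlike an overlooked guide or isolate, a rescued bridge also needs repair:

- Search 1,000 bases of each flank against the contigs, accepting correctly oriented local overlaps above 95% identity that lead into the gap.
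- Inspect unaligned tips. A match to another gap's flank supports this explanation.
- Trim those tips in favour of the unique flank, then merge. Do not concatenate, since overlaps can span hundreds of bases.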